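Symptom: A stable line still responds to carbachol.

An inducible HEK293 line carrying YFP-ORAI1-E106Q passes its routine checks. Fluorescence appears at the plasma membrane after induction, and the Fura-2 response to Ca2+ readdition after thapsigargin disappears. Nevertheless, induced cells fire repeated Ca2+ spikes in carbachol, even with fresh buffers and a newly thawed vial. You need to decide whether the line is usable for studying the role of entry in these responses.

Likely cause: The construct is working, but inhibition is incomplete. Influx beneath the detection limit of Fura-2 can probably reload stores enough for further spikes. The symptom therefore demonstrates neither a defective line nor ORAI-independent oscillation, and another add-back will not resolve it.

Deciding test: Establish what zero entry looks like under carbachol. On the same day, image uninduced cells, induced cells and a reference of ORAI triple-knockout or Gd3+-blocked cells. Use 2 mM Ca2+ and titrate carbachol until most uninduced cells oscillate. The reference should fall silent within a few spikes. Then treat induced cells with 5 µM Gd3+, which has no further effect on triple knockouts. If the induced cells stop, regard the line as a partial block.

Supporting checks: Apply thapsigargin at the end of the agonist run to match spiking with maximal entry cell by cell.

Recount the traces, separating oscillations (recurrent spikes that fall to baseline), plateaus (25% or more of the initial peak held for five minutes) and nonresponses (a single spike at most). Calculate each fraction per coverslip and the frequency in oscillating cells. A simple count of oscillators can conceal inhibition, because former plateau cells join that group.

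For any group that runs down, repeat with 1 mM Gd3+ to stop extrusion together with entry. If oscillations recover, the release and reuptake machinery is functional.

Remedy: Use triple knockout or Gd3+ when entry must be absent. ORAI1-E106A, ORAI2-E80Q and ORAI3-E81Q inhibit more strongly than E106Q in HEK293 cells, but compare them at similar expression and against the same reference. Check outputs such as NFAT translocation directly, since these can fail while spikes continue.

Limits: This explanation rests on indirect evidence from roughly 15-minute carbachol recordings. In HSG salivary cells, E106Q largely eliminates oscillations. Rerun the deciding test whenever the cells, agonist or recording length change.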